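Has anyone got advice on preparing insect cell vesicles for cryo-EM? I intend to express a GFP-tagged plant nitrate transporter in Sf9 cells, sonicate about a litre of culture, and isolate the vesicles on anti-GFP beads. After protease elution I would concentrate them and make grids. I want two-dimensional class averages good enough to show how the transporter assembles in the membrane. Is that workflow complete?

Add size exclusion chromatography after elution, and test it against a column-free half of your first preparation. HEK293 vesicles carrying avian TRPM8 give poor signal-to-noise after affinity capture alone, and the column greatly improves their contrast and distribution. That benefit is not established for your transporter or for Sf9 cells, so treat it as the first thing to try.

Keep the sample cold throughout.

1. Concentrate the eluate to 0.5 ml in a 100 kDa regenerated-cellulose filter.
2. Spin at 10,000g for 2 minutes at 4 °C, and divide the supernatant equally.
3. Hold one half on ice. Run the other on a Superose 6 Increase 10/300 equilibrated in your elution buffer.
4. Pool the void peak, typically at 8.5–9 ml, where the vesicles elute.
5. Bring both samples to the same grid-ready volume in 0.5 ml, 100 kDa filters. An undivided preparation would go to about 30 µl.
6. Immediately freeze at least two grids of each under identical conditions.
7. Compare contrast, distribution and two-dimensional classes at matched defocus.

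As for why it works with TRPM8, there are plausible explanations but no settled one. The column may remove leftover proteins, protease and small fragments that raise the background. Alternatively, the spin, column and reconcentration together may remove aggregates and large vesicles, or alter vesicle concentration, so that the ice is thinner and the sample spreads better. You would follow the same steps in either case. Your comparison will tell you whether the column helps your sample, but it cannot tell you the mechanism.

If both halves look poor, turn to expression, vesicle size, concentration and ice thickness. If the untreated half is consistently good, drop the column while retaining the spin and final concentration. In any other case, keep the column.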